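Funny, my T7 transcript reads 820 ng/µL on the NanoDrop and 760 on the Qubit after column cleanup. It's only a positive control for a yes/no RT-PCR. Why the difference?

Nothing is wrong. Those readings are about 8% apart, which is good agreement for two methods that measure different things. The NanoDrop counts everything that absorbs at 260 nm, while the Qubit measures a dye binding to RNA. The gap probably comes from a little of each of these:

- Leftover NTPs and short abortive transcripts can survive the column, adding absorbance but little or no Qubit signal.
- Pipetting and diluting a concentrated sample for the Qubit can easily contribute several percent.
- Both methods assume typical RNA, and your transcript's base composition and folding will shift the readings slightly.

Use 760 ng/µL and carry on, since either number is fine for a yes/no control.

Do dilute it heavily, because a stock like this holds roughly a trillion copies per microlitre for a 1 kb transcript and can easily contaminate your negatives. Make serial dilutions away from your PCR setup area, in low-bind tubes with carrier RNA at about 10 ng/µL, and aim for 1,000 to 10,000 copies per reaction. Store single-use aliquots at −80 °C.

If you want the control to vouch for the RT step too, run it once without reverse transcriptase at that working dilution. A product there points to leftover template DNA, which a DNase treatment and another cleanup should fix.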